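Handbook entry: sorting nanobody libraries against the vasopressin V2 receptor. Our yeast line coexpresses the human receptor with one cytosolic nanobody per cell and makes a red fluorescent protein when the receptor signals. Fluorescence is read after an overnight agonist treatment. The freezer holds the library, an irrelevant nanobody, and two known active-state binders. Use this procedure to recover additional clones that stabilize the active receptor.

A hasty hit list of dim cells could omit the best stabilizers. Although they compete with G protein, they can apparently chaperone enough receptor to the surface to raise stimulated output twofold to more than tenfold. Other pairs inhibit.

1. Titrate agonist with the known binders and irrelevant control in the library vector, because binding site does not predict direction.
2. Calculate background-subtracted binder-to-control ratios at zero and maximal agonist to separate basal from stimulated effects.
3. Gate bright if benchmarks enhance, choosing their best enrichment over control but loosening to retain twofold enhancers. Gate dim if they inhibit. Without usable benchmarks, save both tails separately so neither class is lost.
4. Counter-sort enhancers for control baseline without agonist to remove constitutive activators.
5. Retransform enhancers to exclude host effects, requiring roughly doubled maximal output and unchanged basal output.
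6. Test an unrelated receptor and an agonist-affinity shift, because brightness proves neither specificity nor conformational preference.
7. Check that surface receptor gains track signaling, because the evidence for chaperoning is narrow and correlative.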